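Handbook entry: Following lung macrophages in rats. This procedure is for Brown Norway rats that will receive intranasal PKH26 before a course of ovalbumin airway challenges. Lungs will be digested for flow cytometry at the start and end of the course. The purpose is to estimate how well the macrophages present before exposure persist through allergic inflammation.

1. Add early and late challenge-period harvests. In BALB/c mice given house dust mite, cells gated as CD11b-positive dendritic cells become temporarily dye-positive during challenges, while monocytes and granulocytes remain essentially negative. Routine checks miss this, so look for it in rats.
2. At each harvest, take dye plus ovalbumin, dye plus saline, and ovalbumin-only animals. Saline shows labeling without allergy, and undyed lungs set the positivity threshold. Three or four per group may miss a weak signal, and one negative day settles little.
3. Define dendritic cells, monocytes, granulocytes and both macrophage compartments with rat-appropriate markers before viewing PKH26, because dye alone cannot establish identity.
4. If dendritic cells are positive, try tighter gates and confirm that the macrophage results survive.
5. Measure alveolar and interstitial baselines separately. About four fifths of each start labeled in the mouse model, where pooling hides a later interstitial decline.
6. Record labeled counts alongside fractions, since populations change size. Report each compartment against its own baseline, with dendritic cells excluded.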